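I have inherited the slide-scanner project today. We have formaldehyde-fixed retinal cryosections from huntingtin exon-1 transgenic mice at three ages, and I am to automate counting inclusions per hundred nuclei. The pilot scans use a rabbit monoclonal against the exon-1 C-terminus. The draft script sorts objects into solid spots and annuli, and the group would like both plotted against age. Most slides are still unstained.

The same inclusion can look annular, solid or invisible depending on the clone that stains it. My script could therefore turn a change in epitope availability into an apparent change in structure or number. Filling holes in software would not recover objects that never stained.

So I need a second channel before scanning the series. I will pair the rabbit antibody with a mouse antibody against the pure proline repeats, trying a few clones because sharing an epitope does not guarantee similar staining. I will include nontransgenic retina and use no retrieval, as that could shift the very patterns I am comparing.

The script should take objects from either channel, count overlaps once, and assign ring, filled or negative separately for each antibody. I will verify central intensity profiles on the confocal, since the scanner may blur small holes.

If mouse signal fills the rabbit annuli, a core closed to all IgG becomes unlikely. If nothing fills them, I cannot separate access from masking or epitope loss. I know of no established figure for how much one clone undercounts, so I will check what the second adds at each age.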